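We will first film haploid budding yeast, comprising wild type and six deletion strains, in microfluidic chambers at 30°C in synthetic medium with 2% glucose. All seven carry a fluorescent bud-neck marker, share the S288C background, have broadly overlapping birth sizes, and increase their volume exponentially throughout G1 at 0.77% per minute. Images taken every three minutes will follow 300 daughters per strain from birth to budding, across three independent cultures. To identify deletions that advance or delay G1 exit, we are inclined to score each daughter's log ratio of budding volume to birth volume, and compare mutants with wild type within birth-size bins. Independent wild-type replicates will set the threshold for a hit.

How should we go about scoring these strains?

With exponential growth, budding volume equals birth volume multiplied by the exponential of growth rate times G1 duration. The natural log of the ratio is therefore just rate times duration. The score could mislead us if a deletion changed growth rate, because a slow grower would add less volume over an unchanged G1 and appear to exit early. Here all seven strains grow at 0.77% per minute, so a ten-minute delay adds 0.077 in any of them. The score and elapsed time carry the same information.

Birth size could also confuse things, since small daughters spend longer in G1. A deletion that merely produced smaller daughters would then look delayed in a pooled comparison. Comparing within birth-size bins deals with this, and the broad overlap means that we will have wild-type counterparts for the mutant cells. Error in birth volume does enter both the bin assignment and the ratio, creating some spurious negative slope, but with similar sizes and the same imaging it should largely cancel between strains.

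We might next worry about resolution. Three minutes corresponds to about 2.3% growth, and rounding both birth and budding to a frame gives a timing error of a little over a minute per cell. Across 300 daughters, that becomes negligible. Budding does follow commitment at Start by an interval, but it is a conventional marker of G1 exit, and the shared bud-neck label defines it identically throughout.

Finally, daughters from one culture share conditions, so treating all 300 as independent could make trivial differences look convincing. The three independent cultures and a threshold drawn from wild-type replicates address this by measuring how far the score moves without any deletion.

We can be confident in going ahead as planned, scoring the log volume ratio within birth-size bins. Strains beyond the wild-type threshold are delayed if they score higher and advanced if they score lower.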